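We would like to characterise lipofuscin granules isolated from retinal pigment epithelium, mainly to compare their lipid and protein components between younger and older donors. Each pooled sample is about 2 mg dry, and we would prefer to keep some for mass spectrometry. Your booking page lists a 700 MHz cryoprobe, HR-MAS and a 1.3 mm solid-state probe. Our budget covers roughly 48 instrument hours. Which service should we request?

Request the 1.3 mm solid-state service. It can see both the mobile lipids and the rigid, crosslinked material, and the rotor suits your sample size. The cryoprobe sees only what dissolves, while HR-MAS would largely miss immobile protein.

Set aside about 0.5 mg per pool for mass spectrometry first, since spinning can warm and alter the rest. Hydrate all samples equally, keep them cool and handle them in dim light, as their bisretinoids photo-oxidise.

Assuming three pools per age group, I'd allocate:

- About 6 hours to a pilot, spinning at 40 to 60 kHz, to check sensitivity.
- About 36 hours to the six pools, using quantitative and relaxation-filtered proton spectra to compare mobile and rigid fractions, plus carbon cross-polarisation if the pilot supports it.
- About 6 hours to repeats.

Natural-abundance carbon will be weak at this scale, so expect broad, relative comparisons. Protein may be a minor component, and rigid signal isn't necessarily protein, so check it by amino acid analysis on a little of the reserve.

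If lipid classes matter most, or the pilot is too weak, use the remaining hours on chloroform/methanol extracts at 700 MHz. Those extracts can then go to lipidomics and the residues to proteomics.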